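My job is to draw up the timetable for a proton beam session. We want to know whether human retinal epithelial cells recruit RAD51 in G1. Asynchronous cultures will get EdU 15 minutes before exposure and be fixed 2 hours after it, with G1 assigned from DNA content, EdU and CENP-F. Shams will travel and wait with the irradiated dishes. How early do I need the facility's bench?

Transport stress comes to mind first, but the shams make the same journey.

I'm less comfortable that the population keeps turning over between treatment and identification. Whatever enters a category during that gap brings its history along, and gets counted as though it had always belonged.

For us, that would be EdU-negative daughters of cells hit in G2 or mitosis. They probably inflate G1 RAD51 counts in fibroblasts. I don't know that they will with protons and epithelium, but we could spend our beam time mistaking inherited damage for a G1 response.

Since endpoint markers can't tell me the phase at exposure, the timetable must include a division block. The week before, I'll find the lowest nocodazole concentration, starting from 50 ng/mL, that collects mitoses without anaphases or telophases. On the day, sham and irradiated dishes each get drug or vehicle at minus 60 minutes, maintained until fixation. Scoring will exclude mitotic and 4N cells and check that S/G2 foci persist. Allowing for setup, I need the bench 90 minutes before the beam.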